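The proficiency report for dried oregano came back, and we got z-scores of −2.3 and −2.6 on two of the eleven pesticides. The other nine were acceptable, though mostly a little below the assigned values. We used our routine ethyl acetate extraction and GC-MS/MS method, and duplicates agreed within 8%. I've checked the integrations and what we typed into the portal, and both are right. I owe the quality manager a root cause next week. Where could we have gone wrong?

My best bet is incomplete extraction from the dry herb, particularly if it wasn't soaked first. Mostly low results with close duplicates suggest a systematic bias that affects two compounds more strongly. Routine spikes can miss this because fresh additions extract more easily than aged residues.

I'd investigate in this order:

1. The oregano may have needed more water or extraction time. Try 2 g with 10 mL of water, stand it for 30 minutes, then extract with vigorous shaking and enough salt for the added water.

2. The calibration may not have matched the matrix. Standards in another commodity can be enhanced more than the oregano samples, making results read low, whereas solvent standards usually make GC results read high. Use oregano-matched standards or standard addition.

3. The two pesticides may have suffered specific losses. Graphitised carbon retains planar compounds such as hexachlorobenzene and chlorothalonil, PSA can degrade captan and folpet, and evaporation loses dichlorvos. Reduce the sorbent, acidify or avoid drying down, as appropriate.

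4. A standard or calculation may be wrong. Stocks concentrated by evaporation give low results, so compare yours with an independent standard. Check dilution factors and the scheme's rules on recovery and moisture correction too.

The quickest test is one batch using the remaining proficiency material. Extract duplicates with your routine method and with the longer soak, alongside blank oregano spiked before extraction and after cleanup. An increase with soaking points to extraction. A low final-extract spike points to calibration, while a low result only in the earlier spike indicates preparation losses. If you have no material left, ask the provider today, and check whether other ethyl acetate users also ran low.

For the quality manager, document the evidence, the correction and a review of customer results near limits. If nothing reproduces the bias, examine the original day's QCs and sample storage, report the cause as unconfirmed, and arrange another proficiency sample.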